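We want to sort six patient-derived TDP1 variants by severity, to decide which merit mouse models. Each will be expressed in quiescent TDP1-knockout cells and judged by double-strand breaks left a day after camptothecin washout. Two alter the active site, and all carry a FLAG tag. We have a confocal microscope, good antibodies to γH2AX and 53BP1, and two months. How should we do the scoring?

With those antibodies, it would be natural to score one marker and confirm with the other. But confirmation helps only if it can't fail for the same reason. Antibody-based mapping of transcription factors can miss occupied DNA near gene starts, possibly because other proteins block access, and a second map made that way tends to repeat the omissions.

Your two markers belong to one damage-signaling pathway, and both can subside while breaks persist. Catalytically dead TDP1 can thus look milder than a DNA-trapped variant when it is actually worse, perhaps because signaling is impaired. Whether your variants do this is unknown, but you could discard the one most worth modeling.

Make neutral comets your ranking assay for all six, plus wild type and empty vector, and never excuse a line because its foci clear. Start with 25 µM camptothecin for an hour, adjusting until tails are clear but unsaturated. Sample before treatment, at washout and after 24 serum-free hours, with vehicle controls and foci alongside. Over at least three experiments, order the variants by their excess tail moment at 24 hours, leaving indistinguishable ones tied.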